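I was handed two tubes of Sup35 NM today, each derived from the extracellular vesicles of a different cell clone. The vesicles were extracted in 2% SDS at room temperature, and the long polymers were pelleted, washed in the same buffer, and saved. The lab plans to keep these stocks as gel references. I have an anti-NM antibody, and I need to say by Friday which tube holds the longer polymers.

Most people would start with a semi-denaturing agarose gel, SDD-AGE, and compare the smears. Is there any reason I shouldn't?

That gel misleads when the question concerns everything inside a vesicle. SDS takes sensitive assemblies apart, and agarose barely separates small oligomers, so different cargoes can look alike. With intact vesicles, I would fix the assemblies with mild glutaraldehyde before any detergent and examine them by SDS-PAGE.

My tubes, however, contain polymers already extracted and washed in SDS. The sensitive assemblies are gone, and small species were discarded with the supernatant. Long, resistant polymers are both what I have and what I was asked about. SDD-AGE suits them, whereas cross-linking would leave them unresolved at the top of an acrylamide gel. I'll proceed normally.

1. I'll resuspend each stock gently, without sonication, which would break the polymers.
2. I'll boil a small aliquot of each and immunoblot dilutions so that I can load equal NM.
3. I'll cast 1.5% agarose in TAE containing 0.1% SDS.
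4. I'll hold the samples for 10 minutes at room temperature in loading buffer with 2% SDS, glycerol, and bromophenol blue. A separate boiled aliquot will mark the monomer position.
5. I'll run neighboring lanes at about 3 V/cm in TAE with 0.1% SDS, keeping the tank cool.
6. I'll transfer to nitrocellulose overnight by capillary action, probe for NM, and take an unsaturated image.
7. I'll plot signal against migration distance, compare each smear's midpoint and spread, and repeat with fresh aliquots.

The stock that consistently migrates more slowly holds the longer polymers. If the profiles overlap, I'll report no resolvable difference. Either way, my note will describe these purified stocks and give their sizes in relative terms.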